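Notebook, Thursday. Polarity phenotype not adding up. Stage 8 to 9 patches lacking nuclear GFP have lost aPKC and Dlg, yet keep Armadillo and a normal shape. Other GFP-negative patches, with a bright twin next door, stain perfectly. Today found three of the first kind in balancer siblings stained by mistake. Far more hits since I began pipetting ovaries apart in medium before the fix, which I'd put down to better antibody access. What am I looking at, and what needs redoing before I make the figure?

These are almost certainly false clones from pipetting unfixed ovaries. Torn cells leak GFP and lose aPKC and Dlg, while junction-bound Armadillo and cell shape can survive. The balancer siblings can't make FRT clones, and the hits rose with rougher handling. The patches with twins are my real clones, and so far their polarity is normal.

Before making the figure:

1. I'll set aside counts from all pipetted preps and recheck earlier images for twin spots, suspecting patches with residual GFP or dimmed adjacent nurse cells.
2. I'll repeat with ovaries fixed whole in 4% formaldehyde for 15 to 20 minutes, separating ovarioles afterwards with needles or 1000 µl tips for antibody access.
3. To confirm the cause, I'll split balancer sibling ovaries between pipetting and gentle handling. The odd patches should follow the pipetting, though gentle preps may still have a few.
4. I'll score mutant and wild-type FRT clones blind across three preps, choosing them by GFP and twin spot before opening the polarity channels. If identity stays ambiguous, I'll switch to MARCM, where damage can't create a positive label. Actin-Gal4 may overcome Gal80 from stage 6, making non-mutant cells green, so I'll first check stages 8 to 9 in flies lacking FLP.

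Small clones could still be protected by leftover protein, so I'll also look at large ones 7 to 10 days after heat shock, staining for the protein if possible, though lost staining alone won't prove genotype. Those stem cell clones may lack an adjacent twin, making MARCM the safer choice if its control is clean. If they're normal too, the figure shows no detectable polarity defect at these stages.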